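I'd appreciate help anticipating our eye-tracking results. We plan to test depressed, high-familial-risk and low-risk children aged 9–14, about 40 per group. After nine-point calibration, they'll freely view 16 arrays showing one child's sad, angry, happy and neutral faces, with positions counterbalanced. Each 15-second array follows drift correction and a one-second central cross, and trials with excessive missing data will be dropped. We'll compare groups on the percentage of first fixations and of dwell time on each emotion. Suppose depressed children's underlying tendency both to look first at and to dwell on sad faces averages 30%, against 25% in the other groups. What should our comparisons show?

At face value, depressed children should score about five percentage points higher on both measures, with the other two groups alike.

However, each child supplies at most 16 first fixations, so you are comparing an average of 4.8 sad-first trials with 4. Chance alone gives each child's score a standard deviation of roughly 11 points. With 40 per group, the standard error of a group difference is about 2.5 points, leaving only about 50% power before dropped trials, individual differences or multiple-comparison corrections. Dwell time draws on many fixations across four minutes of viewing, so it should be steadier. If its between-child standard deviation were roughly 6 points, power would exceed 90%.

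You should therefore probably detect the dwell difference, but could easily miss the equally large first-fixation difference. That pattern would not show that depression affects sustained attention while sparing initial orienting. If orienting matters to your question, add brief trials to reach roughly 50 to 60 per child, and analyse them with a mixed logistic model.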